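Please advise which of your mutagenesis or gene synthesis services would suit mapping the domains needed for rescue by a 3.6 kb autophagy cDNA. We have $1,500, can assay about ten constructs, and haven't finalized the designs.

Site-directed deletion mutagenesis of your existing cDNA is the best fit. I can't quote for a particular supplier, but outsourced mutagenesis often costs roughly $100 to $250 per construct, while synthesizing ten 3.6 kb variants would probably cost several thousand dollars.

I'd order five or six broad domain deletions first, keeping about a third of the budget for finer deletions or point mutations in whichever region matters. Wild type and empty vector will take two of your ten assay slots. Ask for quotes that include sequence verification and any plasmid length surcharge.

If quotes run high, inverse PCR with a kit such as NEB's Q5 should cover the whole panel, including whole-plasmid sequencing, for under $1,000. Short synthetic fragments inserted by Gibson assembly are better for domain swaps or clustered substitutions. Full synthesis only makes sense for the starting template, if Addgene or DNASU has no suitable clone.

To finalize the designs, use AlphaFold and conservation to place boundaries in linkers, and keep deletions in frame. Put a tag and any silent changes needed for guide or siRNA resistance into the parent plasmid, then confirm that it rescues before ordering, since every variant inherits it. The tag also lets you check by western that a failed rescue isn't simply an unstable protein.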